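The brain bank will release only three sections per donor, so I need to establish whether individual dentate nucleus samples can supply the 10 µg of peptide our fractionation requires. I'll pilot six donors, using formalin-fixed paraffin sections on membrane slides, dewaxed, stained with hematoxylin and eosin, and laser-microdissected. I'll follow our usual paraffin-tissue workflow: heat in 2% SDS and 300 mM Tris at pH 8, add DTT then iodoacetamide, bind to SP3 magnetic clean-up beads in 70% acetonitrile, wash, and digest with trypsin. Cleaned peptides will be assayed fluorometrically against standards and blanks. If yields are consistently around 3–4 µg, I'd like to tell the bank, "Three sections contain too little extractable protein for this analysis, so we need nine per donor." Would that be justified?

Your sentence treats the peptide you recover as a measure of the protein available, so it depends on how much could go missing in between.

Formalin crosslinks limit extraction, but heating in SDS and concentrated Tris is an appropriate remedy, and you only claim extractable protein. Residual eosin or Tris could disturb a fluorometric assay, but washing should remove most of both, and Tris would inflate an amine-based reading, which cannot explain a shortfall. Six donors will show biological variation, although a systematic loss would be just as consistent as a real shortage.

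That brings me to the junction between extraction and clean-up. This is where you add DTT and iodoacetamide, while everything extracted from the slide, including eosin, is still in solution. Removing dye in time for the assay does not remove it in time for these reactions, so the issue is whether an order that suits ordinary paraffin sections also suits stained ones.

First principles cannot settle that, but experimental evidence indicates that it does not. With H&E tissue, reduction and alkylation ahead of SP3 can lower peptide yield severalfold, whereas performing them after the bead washes gives roughly normal recovery. A side reaction involving eosin is a proposed explanation only. Support for the effect is still sparse, so its size in your preparation needs measuring, which you can do by running equal aliquots of a practice H&E brain lysate in each order and assaying the peptides.

If the change tripled your recovery, 3–4 µg would become 9–12 µg, the same gain you hoped to get from six additional sections. Those yields would therefore not justify telling the bank that three contain too little extractable protein. Make that one comparison, run the donor pilot with protein clean-up preceding DTT and iodoacetamide, and approach the bank only if a shortfall remains.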